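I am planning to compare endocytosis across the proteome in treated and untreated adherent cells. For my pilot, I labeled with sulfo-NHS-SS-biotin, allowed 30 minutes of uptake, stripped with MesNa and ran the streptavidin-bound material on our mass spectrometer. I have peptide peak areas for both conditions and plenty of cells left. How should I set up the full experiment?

Build it around labeled cells that are stripped without ever being warmed. Your pilot cannot separate endocytosed protein from surface protein that MesNa missed.

1. Measure the problem by flow cytometry of fixed, permeabilized cells stained with fluorescent streptavidin. Relative to unstripped cells, that control gives the residual r, and warmed, stripped cells minus the control give uptake f. Verify r by nonreducing blot against an unstripped dilution series.
2. Calculate contamination as r(1 − f)/[f + r(1 − f)]. At 5% uptake, expect over a quarter with a 2% residual, but little with 0.1%. Either residual is plausible, because labs get mixed results.
3. After uptake, chill for 10 minutes and stay at 0–4 °C, using PBS with magnesium and calcium. Give three dark, 10–20 minute incubations in fresh 300 mM MesNa, 50 mM Tris pH 8.6, 100 mM NaCl, 1 mM EDTA and 0.2% BSA.
4. Rinse, apply 5 mg/mL iodoacetamide for 10 minutes in the dark, and wash.
5. **If contamination matters, incubate the intact cells for 30 minutes with 25–50 µg/mL free streptavidin in PBS with 1% BSA, then wash five times.** Any carried into the lysate will cut recovery. Support for this step is limited, so confirm by staining that it brings the control to unlabeled levels and spares intracellular signal. Heating in SDS can unmask biotin, making blots misleading here.
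6. Extract in reductant-free RIPA for 20 minutes, clear for 10 minutes at 18,000 × g, and dilute 1:4 in PBS with protease inhibitors.
7. Bind to immobilized streptavidin, wash with detergent and high salt, and release with 150 mM MesNa in PBS with 0.1% Triton X-100.
8. Subtract each condition's identically handled control peptide by peptide before comparing, and flag proteins near background.

Also quantify both surface pools, because higher abundance can resemble faster uptake. You will still miss recycled or degraded proteins.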